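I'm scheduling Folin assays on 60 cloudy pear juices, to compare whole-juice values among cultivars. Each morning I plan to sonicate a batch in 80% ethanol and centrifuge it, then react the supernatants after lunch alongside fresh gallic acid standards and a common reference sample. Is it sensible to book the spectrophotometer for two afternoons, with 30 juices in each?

Drift between days is the obvious concern, but your daily standards and shared reference cover it.

The timetable depends more on your setting aside one fraction while hoping to describe everything. If that fraction holds some of the target, samples with the most in it suffer most. Automated tracing of leaf cells can hide a mutant's extra lobes, probably because the most lobed cells are the ones it fails to capture.

Your pellets may likewise hold what distinguishes the cultivars. With sea buckthorn, clearing extracts before the reaction cuts Folin values by roughly a fifth to a third, probably through compounds carried on particles. For pear that is only a suspicion, but pulpy cultivars could rank unfairly low.

When you clarify can matter more than how, so book a pilot first. Split several extracts, from thinnest to pulpiest. Process one half as planned. React the other resuspended, then filter through 0.22 μm nylon just before reading, with matching standards and blanks. Calculate the percentage shortfall as 100 × (1 − clarified before / clarified after). If it's negligible, keep your two afternoons. Otherwise, react all 60 uncleared, and book extra sessions for smaller, staggered batches, because the filtering can be slow.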